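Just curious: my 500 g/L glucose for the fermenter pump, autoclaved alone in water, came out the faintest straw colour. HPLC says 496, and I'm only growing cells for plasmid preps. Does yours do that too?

I don't have a bottle of my own to compare, but a faint straw colour is entirely normal for autoclaved 50% glucose, and yours is fine to use. Heat converts a trace of the sugar into caramelisation products, which are visible at very low concentrations. Your 496 g/L is within 1% of target, inside ordinary dilution and HPLC error, and that little colour won't matter for growth or plasmid preps. Keep treating it as 500 g/L for the pump settings.

Make the next batch the same way, with about 15 to 20 minutes at 121 °C, and take it out once the cycle has safely finished, since sitting hot deepens the colour. Store it tightly capped at room temperature, because glucose this concentrated can crystallise in the fridge.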